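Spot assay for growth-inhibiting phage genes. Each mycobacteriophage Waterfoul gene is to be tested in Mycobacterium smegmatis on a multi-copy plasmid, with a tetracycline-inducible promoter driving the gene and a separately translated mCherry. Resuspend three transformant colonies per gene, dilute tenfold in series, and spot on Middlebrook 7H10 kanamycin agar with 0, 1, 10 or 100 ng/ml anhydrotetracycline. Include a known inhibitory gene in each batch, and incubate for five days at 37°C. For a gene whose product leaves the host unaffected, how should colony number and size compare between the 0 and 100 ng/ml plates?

Colony number and size should be essentially the same on the two plates. Growth should extend to the same dilution, with similar counts in the last countable spot and colonies of similar diameter after five days. The visible difference should be colour, since colonies at 100 ng/ml will usually turn pink as mCherry accumulates.

The number of colonies reflects how many viable cells were spotted, and both plates receive the same dilution series. Their size reflects growth rate, which a harmless product leaves unchanged. Kanamycin selects for the plasmid equally on both.

Could induction itself slow growth, given that the inducer is a tetracycline and the cells must also make mCherry? To mislead us, either effect would have to shrink colonies visibly or reduce plating efficiency. Anhydrotetracycline binds the Tet repressor very tightly but is a poor ribosome inhibitor, and 100 ng/ml is a routine inducing dose for M. smegmatis, well below inhibitory concentrations. The organism also tolerates mCherry well. A slight metabolic cost would hardly register in an assay that reads tenfold losses and obvious changes in size. Moreover, every construct shares the inducer and reporter, so neither would explain why one gene inhibits growth while others in its batch do not.

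Score a gene as non-inhibitory under these conditions when all three transformants grow comparably at 0, 1, 10 and 100 ng/ml. A few colonies more or fewer in the final spot is ordinary sampling variation. Pink colour shows that the transcript was induced, although it does not prove that the separately translated phage protein accumulated. The known inhibitory gene should give smaller colonies or lose growth across several dilutions as inducer increases, confirming that the batch of plates worked.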